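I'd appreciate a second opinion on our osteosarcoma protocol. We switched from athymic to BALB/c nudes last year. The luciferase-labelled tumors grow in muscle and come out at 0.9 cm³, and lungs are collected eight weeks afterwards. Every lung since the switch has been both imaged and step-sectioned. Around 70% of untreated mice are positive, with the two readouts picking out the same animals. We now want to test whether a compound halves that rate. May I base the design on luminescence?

Yes, you may. The danger after a strain switch is that metastases remain common but become too small for the camera, so that a rate borrowed from the former host greatly overstates what will be visible. Your rate comes from BALB/c nudes themselves, and sections of both bright and dark lungs support it. Imaging is already validated for this line, host and schedule.

Proceed with an ordinary comparison of two proportions. With a = 0.70, b = 0.35 and their average m = 0.525, the number per group is

[1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

This comes to 31 evaluable mice for 80% power at a two-sided 5% level. Add your normal allowance for surgical losses and allocate at random. Hold the resection size, collection time, luciferin dose and exposure constant, and set the positivity threshold before anyone sees the treatment codes.

Reports on how well imaging performs in this strain are mixed, which makes your paired records the best guide. Check that the protocol lists the settings used for those records, and then submit it.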